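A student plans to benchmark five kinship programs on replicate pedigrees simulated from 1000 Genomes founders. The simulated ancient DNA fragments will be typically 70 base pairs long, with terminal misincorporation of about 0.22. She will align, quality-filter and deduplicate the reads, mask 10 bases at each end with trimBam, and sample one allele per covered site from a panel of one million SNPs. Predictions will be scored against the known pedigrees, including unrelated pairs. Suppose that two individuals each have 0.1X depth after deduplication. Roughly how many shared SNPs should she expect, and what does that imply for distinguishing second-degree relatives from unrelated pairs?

Let's start with what survives each step. At 0.1X, about 9.5% of sites are covered, so we might expect 9,000 shared SNPs. Filtering and deduplication are already included in that depth, but masking is not.

Besides hiding damage, trimBam removes 20 of every 70 bases, most of them undamaged. Depth falls to about 0.071X, covering 6.9% of sites. We need coverage in both individuals, so we square that fraction and get roughly 4,800 sites. Damage declines steeply inward, so what escapes masking should matter little.

Does halving the overlap spoil classification? If we assume an unrelated mismatch rate of roughly 0.25, second-degree relatives average 0.219. Sampling error is about 0.006, so the means lie five standard errors apart, compared with about seven before masking. Linkage and variable inheritance add some spread.

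She should therefore expect roughly 4,800 shared SNPs, about half the unmasked figure. That should still separate second-degree from unrelated pairs well, with errors of roughly one to a few percent at a midpoint threshold. The loss will show more as confusion between second and third degree. She should report performance against actual overlap after masking, and could recover sites by masking only damage-prone bases.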